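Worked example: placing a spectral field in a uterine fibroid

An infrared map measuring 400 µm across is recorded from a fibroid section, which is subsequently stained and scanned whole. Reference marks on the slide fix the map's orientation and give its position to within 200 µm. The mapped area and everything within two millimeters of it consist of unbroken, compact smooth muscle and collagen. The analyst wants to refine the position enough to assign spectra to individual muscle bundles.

Maximize ordinary mutual information (MI) between the clustered images over the positions that the reference marks allow. In an unrestricted slide search, this score can be drawn toward windows containing glass, because it treats a consistent pairing of tissue with background as agreement. Such searches need a penalty on that pairing. In this example, the map and every permitted window lie within solid tissue. The glass elsewhere on the slide never enters the calculation, and the penalty would change no score.

The procedure has five steps.

1. Crop the scan to the expected footprint plus the 200 µm uncertainty on each side. Resample this crop to the pixel size of the infrared map.

2. Convert each image to labels by k-means. Eight clusters for the preprocessed spectra and ten for the stain colors are reasonable starting values. The counts need not be equal, and the classes need not be paired beforehand.

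3. Move the map across the crop one pixel at a time, keeping it fully inside. At every offset, find the proportion p(s,c) of pixels having spectral label s and color label c, together with the marginal proportions p(s) and p(c).

4. Evaluate MI = Σ p(s,c)·log₂[p(s,c)/(p(s)p(c))], summing over the pairs that occur, and select the offset with the largest value. With orientation and scale known and so small a range, an exhaustive search is inexpensive.

5. Display the map over the stain and examine the boundaries between muscle and collagen. Repeat the calculation with somewhat more and fewer clusters to establish that the offset is stable.

The winning MI may be only a small part of either image's entropy, since spectra and dyes report different properties of the tissue. A modest value is therefore no reason in itself to reject the match. Once the boundaries coincide and the offset is reproducible, each spectrum can be assigned to the bundle beneath it.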